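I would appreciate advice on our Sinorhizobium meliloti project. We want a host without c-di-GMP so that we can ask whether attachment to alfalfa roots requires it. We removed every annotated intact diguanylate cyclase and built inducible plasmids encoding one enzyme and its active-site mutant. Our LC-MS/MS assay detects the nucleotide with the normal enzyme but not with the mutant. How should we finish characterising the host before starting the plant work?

Measure the deletion strain carrying an empty vector before calling it depleted. A dead cyclase can push a roughly wild-type pool below detection, perhaps by interfering with remaining enzymes or stimulating degradation. Good expression and tight replicates do not exclude this. Support comes from one strain and other labs' findings vary, so test it in yours. For now, you know that your enzyme produces c-di-GMP, while the baseline is undetermined.

1. Grow wild type with empty vector beside the deletion strain with empty vector (E), active enzyme (A) or inactive enzyme (I). Match inducer, antibiotics and growth phase.

2. Use E as the baseline. A − E is the net effect of expression, and I − E is the dead protein's own effect. A − I tests dependence on catalysis but can exaggerate the rise above baseline.

3. Record nondetects as below the detection limit, L. If only I is undetectable, the reduction is at least E/L-fold, which may be modest.

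4. If a pool remains, inspect cyclase pseudogenes for an intact catalytic domain beyond the stop or frameshift, and for nearby alternative start codons. Restart or readthrough could yield working protein.

5. Express each candidate through to the position of its intact ortholog's stop codon, tagged at both ends to reveal fragments. Compare its c-di-GMP with empty vector and with a version lacking the catalytic domain.

6. Delete positive candidates from your host and compare each new strain with its immediate parent. Overexpression shows only capability, and several sources may contribute.

7. Confirm with an independent assay, such as a riboswitch reporter, across times and conditions, including those used for the plants.

Carry all four strains into the attachment assay, because inactive protein can have phenotypes of its own. If E is also undetectable, report no detectable accumulation under those conditions and give L.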